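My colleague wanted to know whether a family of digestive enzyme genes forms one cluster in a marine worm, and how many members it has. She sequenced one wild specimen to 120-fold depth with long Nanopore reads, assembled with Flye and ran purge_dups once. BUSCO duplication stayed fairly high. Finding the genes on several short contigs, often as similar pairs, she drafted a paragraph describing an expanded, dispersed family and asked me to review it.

Neither conclusion is safe yet. The pairs may be alleles, and divergent alleles fork the assembly graph, which can shatter an intact cluster. Further purging might lower the count, but it would not rebuild the locus.

I advised her to align her reads with LAST and last-split to the full draft, including the allelic contigs that purge_dups flagged, so that both versions compete. She should remove reads assigned to those contigs and give all the others to a new Flye run. That cycle continues until nothing is flagged, with fresh depth cutoffs each time, because filtered loci retain only about half their coverage.

She should then choose among all the saved assemblies for long contigs and few duplicated BUSCOs, rejecting any with appreciably reduced completeness. An intermediate round may win. The approach has had little testing, so her present assembly is the baseline to beat. After polishing, she can recount the genes, checking that the unfiltered reads give each copy full depth, and see whether one contig spans the family.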